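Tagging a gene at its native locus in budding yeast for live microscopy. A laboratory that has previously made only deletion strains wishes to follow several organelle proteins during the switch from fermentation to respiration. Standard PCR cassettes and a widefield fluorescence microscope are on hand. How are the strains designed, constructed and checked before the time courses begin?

Tagging works like deletion, except that the cassette replaces only the stop codon. Amplify a linker, mNeonGreen or monomeric GFP, and a marker with 40 to 50 bases of flanking homology, then transform using lithium acetate.

Check each protein's targeting first. Those with C-terminal peroxisomal signals, ER retention signals or tail anchors need N-terminal tags, after any signal peptide. Insert these markerlessly to preserve the native promoter's carbon regulation.

Confirm both junctions by PCR, sequence the fusion and blot for full-length protein. Check two or three clones against a red organelle marker, and compare growth with the parent on glucose and glycerol to expose petites and impaired fusions.

Pilot the switch in low-fluorescence medium with an untagged control, preferably in an ADE2 background to limit autofluorescence.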